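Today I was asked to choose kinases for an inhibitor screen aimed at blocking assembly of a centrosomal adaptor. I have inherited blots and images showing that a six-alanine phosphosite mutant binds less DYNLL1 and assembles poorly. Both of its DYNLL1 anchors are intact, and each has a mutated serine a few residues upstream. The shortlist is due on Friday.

These blots reflect changed side chains as well as missing phosphates. DYNLL1 holds about eight residues, so an alanine even five before an anchor can weaken binding, and defects at two motifs add up. There may be no relevant kinase to find. I will first restore each footprint, covering the anchor, at least five upstream residues and a small downstream margin, and leave only the outside sites mutated. Separately, I will test the two serines singly and together. Direct weakening is only a suspicion, so I will compare unphosphorylated wild-type and mutant fragments before choosing inhibitors.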